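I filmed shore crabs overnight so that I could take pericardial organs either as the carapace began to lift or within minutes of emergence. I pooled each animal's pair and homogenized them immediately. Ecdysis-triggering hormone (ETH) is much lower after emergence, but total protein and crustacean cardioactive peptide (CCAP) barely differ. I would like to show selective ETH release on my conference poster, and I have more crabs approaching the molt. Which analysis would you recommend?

The usual first move is to divide ETH by CCAP and call the decline release. That would mislead you here. ETH sits mainly on the anterior and posterior bars, which are easily missed in the fragile, glassy organs of molting crabs. Leaving them behind can remove around 95% of the ETH with little effect on CCAP, which extends throughout. Neither CCAP nor total protein shares ETH's restricted location, so neither vouches for its recovery.

For the poster, plot recovered amounts per pair, acknowledge possible unequal tissue loss, and leave out percentages.

With the remaining crabs, learn the anatomy from double-labeled whole mounts, then check the bars on both organs before homogenizing. Keep only anatomically complete pairs and report how many failed at each stage. Compare those across emergence, staining spare organs for emptied terminals. Also assay whole and deliberately trimmed organs from one stage to see whether damage reproduces your decline. To demonstrate release itself, measure hemolymph ETH through emergence and confirm that it co-elutes with synthetic peptide on HPLC.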